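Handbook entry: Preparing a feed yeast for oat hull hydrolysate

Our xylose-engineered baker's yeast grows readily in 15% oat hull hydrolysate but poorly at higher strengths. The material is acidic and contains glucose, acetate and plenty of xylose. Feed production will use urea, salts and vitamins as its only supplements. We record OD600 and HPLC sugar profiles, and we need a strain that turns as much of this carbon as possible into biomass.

Yeast reaches xylose last, after hexoses and acetate. An underfed culture can stop before then, so passaging solely in the feed recipe may select tolerant cells that leave xylose behind.

1. Give most lines 10 g/L yeast extract, so that they grow densely and reach xylose. Keep the remainder on the feed recipe for comparison.
2. Begin at 15% hydrolysate with 20 g/L added xylose. Include 50 mM potassium hydrogen phthalate, because acetate uptake raises pH.
3. Restart at OD600 0.1 or less, because crowded cells withstand inhibitors without adapting.
4. Transfer at the plateau, after confirming xylose depletion. Branch stalled mineral lines into extract so that they can finish.
5. When lag and density stop improving, strengthen the hydrolysate toward 90% to renew selection. Add only 10 g/L xylose at 30-50%, and none above.
6. Screen isolates from every line in concentrated feed medium, ranking residual xylose and biomass above lag. Only some extract-evolved isolates will perform on urea.

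This practice rests on narrow evidence from another feedstock, so compare both sets of lines by HPLC.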